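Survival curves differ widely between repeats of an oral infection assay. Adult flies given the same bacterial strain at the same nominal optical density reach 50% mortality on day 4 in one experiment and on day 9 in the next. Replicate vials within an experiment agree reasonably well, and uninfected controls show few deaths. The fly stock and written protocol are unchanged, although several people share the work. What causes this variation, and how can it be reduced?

The likeliest cause is that flies swallow a different live dose each time, despite the matching optical density. Agreement between vials and healthy controls point to something shared by a whole run. In order of likelihood, I'd check these:

1. The cultures differ. Optical density counts dead cells too, and virulence changes with growth phase, temperature and aeration. Streak weekly from frozen stock, and fix the starting density, flask size, volume and harvest time. Read diluted samples on one spectrophotometer, and plate every inoculum for viable counts.
2. People prepare the dose differently. Leftover supernatant can contain toxins, and concentrated cells deteriorate on the bench. Specify whether pellets are washed, and use them within about 30 minutes.
3. The flies eat different amounts. Fix the starvation period (two hours is common), time of day, volume and exposure time, and make sure the filter covers all the food. Homogenise and plate five to ten surface-sterilised flies an hour or two into feeding to measure intake.
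4. The flies differ in condition. Age, sex, mating, larval crowding and microbiota all affect susceptibility. Rear at controlled density, use one sex within a two-day age window, and allow a day after CO₂.
5. Conditions drift after infection. A degree or two can change the speed of killing, so log the shelf temperature and standardise the flipping schedule.

Start by sorting past runs by operator, culture age and food batch. Then have two people each prepare an inoculum on the same day, and each infect flies from one cohort with both preparations. If survival follows the preparation, the problem is the culture or its processing. If it follows the person infecting, it's the handling. If everything agrees, compare separately reared cohorts using one inoculum.

Some variation will remain, so include every comparison and a reference group in each run. Use at least three independent runs and analyse run as a block, for example in a stratified Cox model.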